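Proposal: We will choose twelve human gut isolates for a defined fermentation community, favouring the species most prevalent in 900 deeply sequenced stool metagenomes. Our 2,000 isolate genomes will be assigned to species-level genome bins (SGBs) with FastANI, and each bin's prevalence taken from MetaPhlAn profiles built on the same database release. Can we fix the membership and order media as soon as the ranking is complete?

Review: Sequencing depth is the usual objection to a prevalence ranking, but these samples are deeply sequenced and you want only common species.

My concern is that a name issued by one method will be used to look up a number produced by another. Two classifiers can share a vocabulary and still sort the same object differently, because they weigh different evidence. The lookup then returns the wrong entry, or nothing, without complaint.

FastANI compares whole genomes, whereas MetaPhlAn detects marker genes. They agree for most gut bins, but for some, every isolate is reported under a different SGB from its nearest reference, even with matching releases. A widespread species could therefore score zero and be left out of your community, or a scarce one could get in on another bin's prevalence.

Please hold the order until the labels have been tested. Accept FastANI hits provisionally above 94% identity and 30% aligned fraction. Take every genome that fails, plus a random few from every bin, however strong their matches. Three to five is a reasonable, though untested, start. Simulate reads from each genome separately, at tenfold coverage and your metagenomes' read length, and profile them with the same MetaPhlAn version, database and settings. Where all tested members receive the same alternative label, adopt it for the bin. Where they split, profile every member and decide individually. Give the failed genomes their profiler labels, exclude those that neither method assigns, and then rank the candidates.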